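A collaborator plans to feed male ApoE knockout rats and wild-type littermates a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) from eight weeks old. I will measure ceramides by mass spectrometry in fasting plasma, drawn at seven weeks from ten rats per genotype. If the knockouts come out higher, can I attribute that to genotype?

Animals with a clearance defect are going to receive a heavy load, which can overwhelm them and leave only unrepresentative survivors to sample. This diet can kill every ApoE knockout within two weeks, apparently through pulmonary edema, while wild types tolerate months of it. Laboratories' results differ, so your collaborator should use chow or check survival on a milder diet first.

To bias your comparison, however, the diet would have to act before the blood is drawn. Your samples come a week before feeding starts, and nothing that happens afterwards can change what is in those tubes. Compare all twenty as usual, and read a clear increase as an effect of genotype in seven-week-old males.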